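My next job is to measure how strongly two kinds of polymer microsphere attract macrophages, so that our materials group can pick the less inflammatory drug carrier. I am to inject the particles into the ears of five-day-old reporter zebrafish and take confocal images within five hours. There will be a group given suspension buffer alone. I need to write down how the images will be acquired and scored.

A low count will be read as good news here, so I must be sure it means few cells came. In four-day larvae given *Mycobacterium marinum*, macrophages cluster around the otic vesicle, where an interior count overlooks them. I can't assume the same for beads or five-day fish, but I can look.

I'll film wild types from one to five hours after particle or buffer injection, with generous margins around the ear. If the extra cells are all within the vesicle, its outline will do.

If many sit beyond it, I'll try tallying a surrounding ring separately and adding it to the interior. The ring should cover wherever particles raise numbers above buffer, and I'll set it before comparing polymers. The buffer group allows for cells that live there or follow the needle wound. Since this isn't a validated score, the preferred polymer must stay the same when I vary the ring's width.

The protocol will start with that pilot, and the boundary will be chosen from it.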